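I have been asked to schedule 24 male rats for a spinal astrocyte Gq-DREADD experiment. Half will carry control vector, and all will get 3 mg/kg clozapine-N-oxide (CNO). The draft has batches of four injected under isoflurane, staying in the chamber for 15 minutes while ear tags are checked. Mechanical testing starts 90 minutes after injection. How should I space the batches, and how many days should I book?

The familiar objection is that CNO has effects of its own, but the control-vector rats account for those.

Before filling in a calendar, I notice that the treatment takes hold while ordinary stimulation is switched off. Anything needing that stimulation as a partner will be underestimated, however many replicates I run. I remember that cheese-making bacteria can all look equally stable in cool, plain buffer, although modest warming exposes differences in how fast they digest themselves.

My cool buffer is the chamber, where the rats neither walk nor explore. I should expect near-baseline thresholds on every day I book, and we might wrongly dismiss the astrocytes.

What matters in this preparation is apparently the touch and movement arriving in the first minutes of activation. With it nociceptive synapses strengthen, and without it they weaken, although a direct anesthetic contribution to the lost hypersensitivity isn't excluded. Lengthening recovery won't help.

I will move tag checks to an earlier day and book habituation sessions. Each rat gets an awake intraperitoneal injection, immediate release and at least 15 minutes of recorded activity. I will stagger mixed-vector batches by the time one testing round takes, and reserve three days for readings at 1.5, 4.5, 24 and 48 hours.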